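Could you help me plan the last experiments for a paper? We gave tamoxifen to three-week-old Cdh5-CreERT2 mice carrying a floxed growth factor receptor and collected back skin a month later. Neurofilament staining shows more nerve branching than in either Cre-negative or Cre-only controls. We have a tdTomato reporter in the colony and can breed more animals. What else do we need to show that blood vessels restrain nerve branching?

You need a second driver. The perineurial cells that wrap skin nerve bundles express VE-cadherin and are recombined by Cdh5-CreERT2, and losing a receptor there can change branching. Neither of your controls tells you which cell is responsible.

First, induce reporter mice on your usual schedule and stain thick sections for CD31 and neurofilament. In single confocal planes, look for tdTomato-positive, CD31-negative tubes around axon bundles.

Next, sort on tdTomato, because CD31 selection discards perineurium. Measure receptor expression and loss in cells that have Krt19, Slc2a1, Itgb4 and Perp but lack Pecam1. The concern recedes if these and other labeled non-endothelial cells never express the receptor or retain it.

Otherwise, put your effort into deleting it with Krt19-CreERT, which reaches perineurium and spares skin vessels. Compare branch points per labeled nerve with reporter-bearing controls at the same hair cycle stage. Check the follicles, which also recombine. Extra branching supports a perineurial role, but normal branching could reflect sparse deletion.

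Your vascular claim requires an endothelial driver verified to spare perineurium. For now, write "required in Cdh5-expressing cells."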